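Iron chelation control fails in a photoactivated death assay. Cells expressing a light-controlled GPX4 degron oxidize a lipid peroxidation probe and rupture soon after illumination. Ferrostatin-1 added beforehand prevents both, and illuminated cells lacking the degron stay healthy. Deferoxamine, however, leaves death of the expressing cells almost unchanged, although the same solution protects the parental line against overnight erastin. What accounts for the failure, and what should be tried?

Most likely, deferoxamine isn't reaching the relevant intracellular iron. It enters slowly by endocytosis, so it can work during overnight erastin treatment yet miss the rapid death following GPX4 degradation, even with hours of pretreatment.

Try membrane-permeable 2,2'-bipyridyl at 100 to 200 µM, starting at 100, added 30 to 60 minutes before illumination. Deferoxamine's effect varies between systems, so check it in parallel at 100 µM with 6 to 16 hours of pretreatment. Keep both present during imaging. Include chelator-only wells, iron-loaded deferoxamine and ferrostatin-1, and confirm that GPX4 still degrades.

Score probe oxidation and time to rupture, since endpoints can hide a delay. Identify expressing cells before illumination and score their neighbors separately, because deferoxamine can block spread, probably by binding extracellular iron, and so mimic partial rescue. If protection of expressing cells is partial, reduce illumination, as a maximal trigger may overwhelm chelation. If neither chelator helps, verify iron depletion with FerroOrange before concluding that death is iron-independent.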